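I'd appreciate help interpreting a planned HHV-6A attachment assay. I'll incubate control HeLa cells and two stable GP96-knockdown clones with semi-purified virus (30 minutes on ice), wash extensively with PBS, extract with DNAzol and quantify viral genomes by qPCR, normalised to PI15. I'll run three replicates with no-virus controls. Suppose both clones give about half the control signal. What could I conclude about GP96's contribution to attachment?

You could conclude that GP96 contributes to HHV-6A attachment to HeLa cells, with normal levels needed for about half the binding under these conditions, provided the drop is consistent across replicates and well above the no-virus background.

Incubation on ice largely prevents entry, and 30 minutes allows no replication, so the genomes remaining after washing represent bound virus. Normalising to PI15 corrects for cell number and DNA recovery, and agreement between two clones makes a clonal quirk unlikely. Free viral DNA or virus sticking to plastic might add some signal in a semi-purified preparation, but all the cells receive the same inoculum and washes. That shared background would tend to shrink the difference, so it wouldn't explain a twofold drop.

The remaining binding could reflect residual GP96 or other attachment factors, such as CD46, so half the signal needn't mean that GP96 accounts for exactly half of attachment. Its contribution could come from binding virions itself or from chaperoning other proteins to the surface, and this assay counts both.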